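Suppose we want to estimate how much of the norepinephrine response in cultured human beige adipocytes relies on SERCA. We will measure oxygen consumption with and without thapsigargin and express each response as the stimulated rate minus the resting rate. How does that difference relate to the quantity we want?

Let resting respiration be B, the drug's shift in it d, and the stimulated peak P. The usual response is P − (B + d), so a positive d mimics inhibition even when P holds. Thapsigargin does this in primary mouse UCP1-knockout brown adipocytes; for human cells, that remains an open question.

Finding d requires measuring B, so inject thapsigargin mid-run, an hour before stimulation. Compare both P − B and P − (B + d) with vehicle. Because P could conceal offsetting effects, confirm with SERCA2 knockdown and, separately, calcium chelation before assigning SERCA a share.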